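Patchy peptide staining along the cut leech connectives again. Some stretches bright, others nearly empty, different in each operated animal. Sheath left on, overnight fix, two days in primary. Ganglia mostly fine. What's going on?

My best bet is uneven antibody penetration through the sheath, made worse by scar tissue after the cut and by the long fixation. That would explain why the gaps move between animals while the ganglia mostly stain.

Next time, pin the cord straight, clear off the surrounding sinus tissue, and slit or remove the sheath, going gently near the lesion. Fix in 4% paraformaldehyde for about two hours at room temperature. Use 0.5 to 1% Triton throughout, with three to four days in primary and two in secondary, rocking at 4°C. If desheathing tears the axons, try collagenase after fixation, starting around 0.5 mg/ml for 15 to 30 minutes on spare cord.

The other real possibility is peptide redistribution, since severed axons accumulate it at their ends and can bead or empty as they degenerate. Check your existing slides: staining confined to the surface or to nicks suggests poor access, whereas swollen fragments along individual axons suggest degeneration. Gaps at forceps or pin marks mean handling damage, so hold the cord by its roots.

The quickest test is to open the sheath over an empty stretch and restain it, alongside an uncut cord. If it fills in, you have your answer. Otherwise, stain 15 to 20 µm cryosections, where persistent gaps would indicate real peptide loss.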